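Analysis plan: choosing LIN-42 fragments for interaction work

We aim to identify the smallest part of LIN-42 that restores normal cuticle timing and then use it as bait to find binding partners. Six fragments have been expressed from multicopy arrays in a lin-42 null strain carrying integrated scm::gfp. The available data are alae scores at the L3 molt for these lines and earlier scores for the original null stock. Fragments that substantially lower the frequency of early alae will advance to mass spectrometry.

No fragment will be selected from the existing scores. A lin-42 null carrying scm::gfp is expected to make almost no precocious alae even without rescue. Against the original stock, an inactive fragment could therefore appear fully functional, and we would pursue partners of the wrong bait.

The primary comparison will use lines rebuilt without the seam reporter, scored alongside the unmarked null. A promoter-only array will control for effects of added promoter copies, particularly where rescue is weak. Titration of a regulatory factor by such copies is plausible but unproven.

Eggs from all lines will hatch onto food at low density, because starvation also mimics rescue. Since roughly three quarters of nulls arrest early, we will plate about 500 to score 100. We will verify vulval invagination as the L3 molt landmark by tracking individuals, including transgenic ones.

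Alae will be recorded under DIC as absent, partial or complete. Each line will be compared with the controls by Fisher's exact test, separately for any alae and complete alae. Samples of 100 estimate a fraction near one half within about ten percentage points.

Any marker needed for cell counts or for identifying array carriers will first be tested in the null against unmarked animals, with about 20 of each to detect gross suppression. Our first choice for seam nuclei is elt-5::his-24::mCherry, which leaves early alae largely unchanged. We will avoid mlt-10::gfp, another strong suppressor. Because the evidence comes from a single null allele, we will verify marker behavior in ours. Neither a normal marked wild type nor 16 seam cells per side will count as validation, since both are compatible with suppression. Strains with an interfering marker will supply cell counts only.

A fragment will advance only if, without the seam reporter, it reduces early alae relative to both the null and the promoter-only control.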